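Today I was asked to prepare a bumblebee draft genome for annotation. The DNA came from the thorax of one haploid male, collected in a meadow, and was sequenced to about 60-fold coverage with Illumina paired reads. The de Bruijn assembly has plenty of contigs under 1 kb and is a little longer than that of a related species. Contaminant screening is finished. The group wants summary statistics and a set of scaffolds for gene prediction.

The routine is to set aside tiny contigs, report length, N50 and BUSCO completeness, and annotate, and its weakness is that filtering can disguise a failed assembly. That matters in diploids with around 1% heterozygosity or more. Their alleles can split into redundant fragments, swelling the total by roughly half even as real sequence is lost. For such a sample I would map the reads back and look for SNP density and depth below expectation.

These reads, however, come from one haploid male. He has no second allele to assemble separately, and near-zero heterozygosity would be the correct result for him. The small contigs more likely reflect repeats or uneven coverage, and related species need not have equal genome sizes.

So the routine is appropriate here. I will report total length, scaffold count and N50 with the cutoff stated, and run BUSCO against the Hymenoptera set. Then I will mask repeats and pass scaffolds of at least 1 kb to gene prediction, keeping the shorter pieces in the archive.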